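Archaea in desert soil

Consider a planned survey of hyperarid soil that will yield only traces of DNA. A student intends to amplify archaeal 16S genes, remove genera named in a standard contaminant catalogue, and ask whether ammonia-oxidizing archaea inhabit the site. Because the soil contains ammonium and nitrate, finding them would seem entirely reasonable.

A catalogue spares every organism it omits, native or otherwise. Archaea appear in extraction blanks from deep subsurface work, and sparse soils could be affected too. The student should therefore sequence field, extraction and no-template blanks with the soil's reagent lots and archaeal primers, then compare counts of exact variants before deleting any. Variants found repeatedly in soil and in none of the controls are probable inhabitants. Where blanks show similar representation, or adequate controls are lacking, she should withhold that claim despite the agreeable nitrogen chemistry.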